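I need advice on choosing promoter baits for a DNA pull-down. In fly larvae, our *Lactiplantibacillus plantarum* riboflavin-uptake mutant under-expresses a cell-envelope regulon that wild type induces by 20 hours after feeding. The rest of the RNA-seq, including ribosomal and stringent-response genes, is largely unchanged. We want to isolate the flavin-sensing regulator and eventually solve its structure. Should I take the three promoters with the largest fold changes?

Hold off on baits, because that regulator may not exist. A mutant that has stopped inducing genes would show its largest deficits at exactly those promoters wild type activates most. Unchanged housekeeping transcripts reflect relative abundance and cannot exclude this.

Give both strains an unrelated inducible fluorescent reporter. Induce it in larvae shortly after feeding and at 20 hours, with vehicle controls and viable counts, and compare responding fractions. Pursue the pull-down if the mutant still responds like wild type. If living mutants alone lose their early response, investigate quiescence instead.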